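Aldolase drains readily from malaria parasites treated with the drug KAE609 and then a detergent. Other proteins in the same cytosol can need far more drug to escape, for unknown reasons, and so get wrongly assigned to organelles. A dose that satisfies an easy case can leave a harder one looking unable to respond.

**Worked case**

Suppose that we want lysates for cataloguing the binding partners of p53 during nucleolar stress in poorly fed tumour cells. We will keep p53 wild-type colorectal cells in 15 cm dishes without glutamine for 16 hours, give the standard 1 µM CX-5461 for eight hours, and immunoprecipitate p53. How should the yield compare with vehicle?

Here too, a dose is carried beyond the case that justified it, and may miss the new threshold. Fed cells correspond to aldolase, and deprived cells to the proteins left behind. Expect little extra p53, and a catalogue that largely describes cells without the intended stress.

The size of the shortfall has to be known from experience. In glutamine-free medium, 1 µM can leave both pre-rRNA and p53 unchanged, despite continued synthesis of the p53-stabilising proteins uL5 and uL18. The cause is unresolved, but about 10 µM can bring back both responses. Before scaling up or blaming the pathway, pilot vehicle, 1, 3 and 10 µM in the deprived medium. Use the lowest dose that both lowers pre-rRNA and raises p53.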